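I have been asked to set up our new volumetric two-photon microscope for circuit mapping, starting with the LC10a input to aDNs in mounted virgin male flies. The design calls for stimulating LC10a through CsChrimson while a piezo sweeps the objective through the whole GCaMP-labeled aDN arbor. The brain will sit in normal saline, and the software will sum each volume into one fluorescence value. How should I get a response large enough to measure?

Most people would start by turning up the light or varying the pulse pattern. But aDNs stay quiet across stimulation patterns in normal saline, because inhibition masks their response to LC10a. I need to change the bath.

After a saline run, I'll apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes, then stimulate again without washing out. I'll include 300 µM picrotoxin with the same CGP54626, since that yields more signal.

Summing the volume has to go as well. Only the dendrites respond clearly, so I'll draw one region at the LC10a contact and another for the axons.

Picrotoxin can produce spontaneous events. I'll compare the same dendrites before and after treatment and require stimulus-locked rises that appear neither with vehicle alone nor in drug-treated males reared without retinal. Silence at the top dose would be inconclusive and would send me to check stimulation in AL5a, a known target.

The unmasked signal likely comes through the direct contact. I'll build the setup around dendritic recordings in both blockers and label them as disinhibited responses.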